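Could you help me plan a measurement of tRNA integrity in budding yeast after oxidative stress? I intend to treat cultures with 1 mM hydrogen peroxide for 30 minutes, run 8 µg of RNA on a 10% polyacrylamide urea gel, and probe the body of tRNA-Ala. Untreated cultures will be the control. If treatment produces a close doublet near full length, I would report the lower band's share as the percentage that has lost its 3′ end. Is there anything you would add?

I would identify the bands by their ends before calculating anything. In starved, insect-stage Trypanosoma brucei, tRNA-Thr without its CCA tail runs above the intact form on 8% polyacrylamide with 7 M urea, despite being three nucleotides shorter. Your yeast tRNA could run in either order.

Deacylate treated and control RNA with mild alkali. Run each with and without adapter ligation, using a splint that needs the complete CCA end, and probe the body. The band that shifts carries the tail. Apply leader and trailer probes too.

If deacylation removes the extra band, treat it as charged tRNA. If a leader or trailer probe detects it, treat it as a precursor. If ligation is ambiguous, check its efficiency and sequence the excised bands.

Otherwise, calculate trimmed/(trimmed + intact) from the unligated lanes, excluding halves. Should only the upper band shift, keep your plan and count the lower one as trimmed. Should only the lower band shift, count the upper one as trimmed instead.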